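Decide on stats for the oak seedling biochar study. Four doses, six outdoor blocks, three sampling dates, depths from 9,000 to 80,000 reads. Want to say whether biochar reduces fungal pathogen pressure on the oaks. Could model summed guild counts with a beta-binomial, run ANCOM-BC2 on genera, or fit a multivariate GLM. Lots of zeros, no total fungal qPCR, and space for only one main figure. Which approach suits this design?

Use the beta-binomial on summed pathogen counts. It addresses your single question, accounts for unequal depth, and avoids most of the zeros. Without total fungal qPCR, though, it estimates the pathogens' share of fungal reads, which could fall simply because biochar favours other fungi.

1. Define the guild before testing, keeping plausible oak pathogens and checking the hosts of the most abundant taxa, since the "plant pathogen" label also covers specialists on any weeds or mosses in your plots. Standard fungal ITS primers largely miss Phytophthora and Pythium.
2. In glmmTMB, fit cbind(pathogen, total - pathogen) ~ dose + date + (1|block) + (1|plot) with family = betabinomial, where plot uniquely identifies the unit that received a dose. Don't rarefy.
3. Treat dose and date as factors, make the dose trend your primary test, and compare each dose with the control using Dunnett adjustment. Test dose by date secondarily.
4. Check residuals with DHARMa, adding zero inflation only if needed, and refit without the dominant genus to see whether it drives the result. If it does, report both fits and describe the effect as that genus's response.

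For the figure, plot pathogen share against dose, with one panel per date, raw points, and estimates with 95% intervals from the interaction model.

Put ANCOM-BC2 in the supplement to show which genera respond, filtering at about 10% prevalence. A multivariate GLM is better if your question becomes overall community change. To claim lower pathogen pressure, add root disease scores or targeted qPCR on leftover DNA.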